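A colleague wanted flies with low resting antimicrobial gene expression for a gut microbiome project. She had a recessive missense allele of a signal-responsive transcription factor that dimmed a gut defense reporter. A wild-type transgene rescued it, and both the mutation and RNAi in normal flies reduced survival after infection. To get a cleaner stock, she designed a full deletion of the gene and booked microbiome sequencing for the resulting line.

Review: The project depends on the deletion reproducing the missense phenotype, which has not been shown. The substitution might leave a repressor unable to become an activator. That defect can be recessive and rescuable, and it would share poor survival with RNAi because both prevent induction. The deletion could then have nearly normal resting expression, defeating the purpose of the stock.

Before sequencing, she should drive the RNAi in missense homozygotes and wild type, with matched vector controls, verify knockdown and read the reporter. If the mutant guts brighten, the low expression depends on the altered protein being present. Survival may stay poor and should not decide the matter.

She should then measure several endogenous defense transcripts in two deletion lines, the missense line and wild type, both unchallenged and infected. If the deletions lose only induction, they cannot provide a low baseline, and the backcrossed missense line may suit her better. If they lower resting expression at least as much as the missense allele, and knockdown causes no reversion, her plan can proceed.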